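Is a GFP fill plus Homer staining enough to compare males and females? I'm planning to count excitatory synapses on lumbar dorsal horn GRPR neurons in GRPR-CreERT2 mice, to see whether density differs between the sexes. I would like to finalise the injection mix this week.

Add AAV9.flex.PSD95-tagRFP to that mix. Many synapses on GRPR neurons stain very faintly for Homer, despite normal Homer1 mRNA and typically brighter neighbours, so you would probably undercount. The tag labels most spines and reveals sites Homer barely shows, though nobody has compared the totals. Extra PSD95 could affect synapses, so check spine density against GFP-only mice of each sex. In dendrites expressing both constructs, count tagRFP puncta in spines and shafts with the presynaptic channel off, then confirm that they face glutamatergic boutons.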